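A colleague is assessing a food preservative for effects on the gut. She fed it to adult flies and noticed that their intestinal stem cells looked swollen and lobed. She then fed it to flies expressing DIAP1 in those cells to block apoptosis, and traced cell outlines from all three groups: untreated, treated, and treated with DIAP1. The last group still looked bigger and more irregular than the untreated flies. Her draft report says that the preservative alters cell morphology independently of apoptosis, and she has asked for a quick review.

The claim needs DIAP1-expressing flies on plain food. DIAP1 can enlarge these stem cells unaided, and larger cells tend to be more convoluted, so the transgene could explain both remaining changes. Add that group in an age-matched repeat. Credit the preservative with apoptosis-independent enlargement only if treated DIAP1 cells exceed this baseline, since similar sizes would settle nothing. Then plot form factor (4π × area/perimeter²) against area. If they are related, compare shapes within a shared area range, using guts as replicates. Evidence for this DIAP1 effect is limited, and the added group will show whether it occurs here.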